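When using flux balance analysis to model anaerobic E. coli, it is natural to close oxygen uptake and keep the aerobically fitted ATP maintenance. However, fitted maintenance changes in both size and shape. For K-12 NCM3722 derivatives in minimal medium with glucose uptake setting the growth rate, modelled with iML1515, the total (growth-associated plus non-growth-associated) rises with growth rate to roughly 70 mmol ATP/gDW/h in fast aerobic growth. Anaerobically it is only about 20 and nearly independent of growth rate. The gap is largest in fast growth and narrows as glucose limitation slows the cells.

Fitted maintenance is a residual that absorbs any ATP the model makes beyond its explicit costs. Inferred ATP production matches known biosynthetic costs anaerobically but is several times those costs aerobically. The aerobic estimate depends on the assumed respiratory yield: replacing the proton-pumping NADH dehydrogenase NDH-I with the non-pumping NDH-II in the model lowers it by about 40%, leaving it roughly twice the anaerobic value in fast growth. Cells may respire less efficiently than the model assumes, but that isn't established, and they may really make extra ATP and spend it on futile cycles.

Refitting to anaerobic data works under either explanation. Measure glucose uptake and succinate secretion at several growth rates. With oxygen uptake closed and growth and succinate secretion fixed at their measured values, fit maintenance so that the model's minimum glucose uptake matches the measurements. Leave both the slope (growth-associated) and the intercept (non-growth-associated) free, since rescaling the aerobic line keeps its shape. If you cannot get anaerobic data, first try a slope near zero and an intercept near 20 mmol/gDW/h, and vary both. In your own setup these are only starting values, especially at low glucose uptake.

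Don't assume the numbers carry over to other strains, organisms, models, substrates or media, or to chemostats, near-zero growth, microaerobic growth or anaerobic respiration. The type of growth limitation also matters. Aerobically, inferred ATP production falls under carbon limitation but stays high when chloramphenicol slows growth, so an aerobic fit is best suited to aerobic growth under the same limitation.

Results on the aerobic–anaerobic gap differ between labs, so check your own strain and model first. Measure growth, glucose uptake and ideally succinate secretion in one fast-growing anaerobic culture, then predict minimum glucose uptake with oxygen closed, growth and any measured succinate secretion fixed, and your existing maintenance values. Keep the aerobic parameters for that condition if the prediction matches within error, and otherwise refit them to anaerobic data.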